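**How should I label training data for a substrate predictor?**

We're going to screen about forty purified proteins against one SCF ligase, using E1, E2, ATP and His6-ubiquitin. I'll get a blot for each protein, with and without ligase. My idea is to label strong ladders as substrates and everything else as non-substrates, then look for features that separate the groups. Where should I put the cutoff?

**Best answer**

Before choosing a cutoff, ask for the screen to be run with untagged ubiquitin. Otherwise your negative class may contain good substrates. MCAK is the known example: SCF-Fbxw5 gives it a weak signal with His6-ubiquitin but modifies it much faster with untagged ubiquitin. How widely this applies to other proteins and ligases isn't established. If it affects yours, the model would learn from wrong labels, and moving the threshold wouldn't reliably repair them.

Keep substrate concentration, ubiquitin concentration and E2 constant across the panel. Retain the controls without ligase, collect early and late samples, and detect each candidate itself on the blot. Call a protein positive when its modification reproducibly exceeds its own control, and use only samples from before the plateau for graded scores.

If part of the screen does get run with His6-ubiquitin, clear ligase-dependent positives can keep their labels, as those proteins evidently can be modified. Leave weak and blank ones out of the training set until they have been retested with untagged ubiquitin.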